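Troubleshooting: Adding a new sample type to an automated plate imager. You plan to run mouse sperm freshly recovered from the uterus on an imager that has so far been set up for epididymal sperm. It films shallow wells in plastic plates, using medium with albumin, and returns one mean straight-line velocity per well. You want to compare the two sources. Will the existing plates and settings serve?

Look at the raw video for motionless heads with active tails. On glass, albumin fails to stop most fresh ejaculated mouse sperm from sticking, while epididymal sperm mostly stay free. I suspect that secretions from the male's accessory glands change the sperm surface. Your plastic may or may not hold them too, and a well average will not tell you. With half the cells pinned and counted, it reads about half the free-swimming speed, and ignoring pinned cells samples only the remainder.

To test the plates, prepare slides and coverslips with 0.5% (w/v) agarose in purified water, dried overnight. Put part of a fresh uterine sample in your plate and part in a coated chamber, matching medium and depth. Score around 200 motile cells in each for head attachment, which the coating may not abolish, and confirm that it does not weaken the beat.

If few stick to the plastic, keep the plates. If only the agarose leaves them free, move both groups to coated chambers about 20 µm deep and log attachment alongside velocity.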